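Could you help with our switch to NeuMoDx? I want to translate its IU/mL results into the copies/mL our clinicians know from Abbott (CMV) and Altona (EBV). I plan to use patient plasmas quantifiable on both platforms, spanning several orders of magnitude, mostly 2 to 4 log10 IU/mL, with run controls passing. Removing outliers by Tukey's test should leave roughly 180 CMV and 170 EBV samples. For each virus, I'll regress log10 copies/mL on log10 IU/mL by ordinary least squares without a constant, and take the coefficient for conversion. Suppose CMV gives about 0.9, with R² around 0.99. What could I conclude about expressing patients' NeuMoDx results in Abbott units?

The step that does more than its intended job is dropping the constant. A unit conversion multiplies by a factor, which on log scales means a slope of one plus an intercept. Proportional differences in extraction recovery or calibration also land in that intercept. Removing it forces 1 IU/mL to equal 1 copy/mL, far below your data, and pushes any offset into the slope.

Suppose Abbott copies were always half the NeuMoDx IU value, an offset of −0.3 log10. With samples centred near 3 log10, your fit would give about 0.9 even though the true slope is one. The error would be only about 0.1 log10 at 2 and 4 log10, but at 6 log10 you would predict about 250,000 copies/mL instead of 500,000. The distortion is therefore modest where most samples lie and matters at high loads. Multiplying untransformed IU/mL by 0.9 would be wrong throughout.

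The R² offers little reassurance. Without a constant, it is usually calculated about zero, so it largely rewards both results for being near 3. A value of 0.99 is compatible with a residual standard deviation of roughly 0.3 log10, meaning individual results could differ three- to fourfold. Tukey exclusion also flatters agreement by removing discordant samples that your clinicians will still encounter.

You could conclude that Abbott values run at roughly half the NeuMoDx number near the middle of your range, but 0.9 is not a validated conversion coefficient. Refit each virus with an intercept, using Deming or Passing–Bablok regression, and examine Bland–Altman limits with and without outliers. If the slope is compatible with one, multiply IU/mL by 10 raised to the mean log difference (copies minus IU). Otherwise, use both slope and intercept within the tested range. Label converted values as estimates, and run both assays for patients being monitored across the switch.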